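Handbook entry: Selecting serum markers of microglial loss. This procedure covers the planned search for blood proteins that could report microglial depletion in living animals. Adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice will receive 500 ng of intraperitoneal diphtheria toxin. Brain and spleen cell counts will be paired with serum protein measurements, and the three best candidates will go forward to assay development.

This dose also removes lung interstitial macrophages and some lung monocytes, so serum changes may have other sources.

1. Add a 50 ng group, which loses the lung macrophages but keeps microglia. This control is unproven but worth trying first.
2. Inject receptor-negative littermates at both doses for baselines.
3. Count lung cells at 24 hours, before refilling, and microglia on day 3 and at serum collection.
4. Reject proteins that shift at 50 ng, since they change without microglial loss.
5. Validate the remainder with more selective depletion before developing assays, because monocyte loss or heavier lung depletion could explain them.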